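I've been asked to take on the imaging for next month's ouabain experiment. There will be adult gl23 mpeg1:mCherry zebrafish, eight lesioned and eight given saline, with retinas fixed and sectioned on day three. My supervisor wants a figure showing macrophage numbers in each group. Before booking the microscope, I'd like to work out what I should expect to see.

I should expect red to account for all the leukocytes in saline retinas, but only part of them in lesioned ones. At this stage, some ragged, vacuolated cells look like macrophages yet lack visible mCherry. Why is unsettled, and I have no reliable figure for how many. That means tidy controls won't tell me the injured counts are complete, and scoring red would shrink the difference. I'll add L-plastin staining and tally every positive cell, whatever its mCherry signal. My figure will say leukocytes, with macrophage claims limited to what morphology or mfap4 supports.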